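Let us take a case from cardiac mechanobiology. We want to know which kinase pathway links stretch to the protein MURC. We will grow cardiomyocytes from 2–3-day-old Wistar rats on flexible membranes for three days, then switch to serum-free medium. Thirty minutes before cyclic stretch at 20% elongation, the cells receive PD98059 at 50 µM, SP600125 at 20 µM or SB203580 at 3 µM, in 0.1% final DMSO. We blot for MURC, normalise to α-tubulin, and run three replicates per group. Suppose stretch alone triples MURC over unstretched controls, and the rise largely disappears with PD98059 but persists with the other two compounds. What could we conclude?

Before crediting a kinase, consider what else arrives with the inhibitor. DMSO can affect membranes and signalling, but here it would have to erase most of a threefold induction at only 0.1%. The SP600125 and SB203580 cultures receive the same amount and still respond, so the solvent can't explain the difference. The membranes and serum withdrawal are likewise shared.

PD98059 itself does more than block MEK1/2 activation. At 50 µM it can also inhibit the MEK5–ERK5 pathway, which responds to mechanical stress. That limits how exclusively you can name the target, although ERK1/2 is strongly activated by stretch in these cells and remains the likeliest route. The drug combined with 20% stretch could also injure cells, but simple cell loss would remove tubulin along with MURC. Mimicking this result would take heavy, selective loss of myocytes or a roughly threefold rise in tubulin per cell, both unlikely and both easy to notice.

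You can reasonably conclude that stretch raises MURC protein through a PD98059-sensitive pathway, most likely MEK–ERK, with no evident requirement for JNK or p38α/β under these conditions. This doesn't show that ERK acts directly on MURC, or distinguish increased synthesis from slower degradation. A phospho-ERK blot and ERK1/2 knockdown would firm up the assignment, while phospho-c-Jun and phospho-HSP27 would confirm that the other two inhibitors reached their targets.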